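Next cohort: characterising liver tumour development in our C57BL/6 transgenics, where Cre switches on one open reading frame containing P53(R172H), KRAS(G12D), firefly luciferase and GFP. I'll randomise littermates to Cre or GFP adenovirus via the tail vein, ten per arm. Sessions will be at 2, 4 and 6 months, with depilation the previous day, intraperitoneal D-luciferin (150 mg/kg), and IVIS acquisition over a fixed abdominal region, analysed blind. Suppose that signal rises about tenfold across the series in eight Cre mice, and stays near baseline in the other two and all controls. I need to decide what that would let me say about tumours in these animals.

I could say that Cre activation led to progressive expansion of oncogene-expressing cells in the liver region in eight of ten mice, which is good evidence of developing tumours. Eight of ten against none of ten is very unlikely by chance (Fisher's exact p is below 0.001).

Light is absorbed by liver and body wall, so I considered whether the rise could be optical. That would require transmission or luciferin delivery to improve about tenfold over four months, in the same direction in eight animals. Positioning, injection variability and pigment after depilation can shift individual readings, perhaps severalfold, but they would mostly add scatter. Weight gain, necrosis and poor perfusion would tend to dim the later images and understate growth. Each mouse is compared with itself using the same dose and region, with blind analysis.

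The construct also ties the light closely to the cells of interest. Luciferase shares a reading frame with both mutants, and recombination should be finished long before the two-month session, so a sustained rise afterwards points to multiplication of those cells.

I will report this as a tenfold increase in photon flux, since it is not a calibrated volume, and describe the other two mice as having no detectable growth, since a small, deep lesion could be missed. Routine endpoint histology will supply lesion type and grade. The growth seen in the eight can be taken as real.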